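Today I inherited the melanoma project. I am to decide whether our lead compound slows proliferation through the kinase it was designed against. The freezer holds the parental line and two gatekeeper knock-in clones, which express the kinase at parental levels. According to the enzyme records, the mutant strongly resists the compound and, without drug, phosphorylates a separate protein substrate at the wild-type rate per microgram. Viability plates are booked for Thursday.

A rushed verdict of "off-target" would be unsafe if the edit had weakened the kinase, because cells might then lean on a backup that the compound also blocks, hiding resistance. That would call for a selective backup inhibitor and a second target inhibitor that spares the backup.

But my mutant phosphorylates its substrate at full speed, so there is no shortfall to cover. I will run the ordinary curves on Thursday, repeat them independently, and report EC50(mutant)/EC50(parent) with a confidence interval. A clear, compound-specific increase will support the intended target.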